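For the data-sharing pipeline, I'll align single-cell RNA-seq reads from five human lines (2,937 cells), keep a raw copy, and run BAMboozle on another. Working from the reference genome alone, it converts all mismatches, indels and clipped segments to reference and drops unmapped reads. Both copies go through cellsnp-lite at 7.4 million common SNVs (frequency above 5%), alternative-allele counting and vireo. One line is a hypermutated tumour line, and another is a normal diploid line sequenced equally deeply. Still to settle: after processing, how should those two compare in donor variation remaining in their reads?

I start with what this kind of sanitising was built for: ordinary human reads that align well to the reference. Does it silently need diploidy, a low mutation burden or a catalogue of known variants? It needs only an alignment and the reference sequence. A hypermutated line supplies more mismatches, but each is overwritten in the same way. Even heavy tumour mutation burdens amount to far less than one extra change per typical read, and reads too divergent to align are dropped.

I do wonder whether checking only common SNVs could give false reassurance, since most tumour mutations lie outside that panel. For this to matter, though, removal would have to work better at panel sites than elsewhere. BAMboozle never sees the panel, so it cannot favour those positions. Rare and somatic variants go just as common ones do, and a genome-wide mismatch count should confirm that.

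Aneuploidy is a real difference between the lines. Copy-number changes can remain inferable from coverage, and expression and splicing patterns also survive. These matter for broader privacy claims, but they leave no donor alleles in the read sequences.

I therefore expect the two lines to be equivalent after processing, with essentially zero donor sequence variation in either. The raw copy should show plentiful alternative alleles and separate by line in vireo. The processed copy should give essentially no alternative-allele counts, and vireo should leave cells unassigned or have no informative sites to work with.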